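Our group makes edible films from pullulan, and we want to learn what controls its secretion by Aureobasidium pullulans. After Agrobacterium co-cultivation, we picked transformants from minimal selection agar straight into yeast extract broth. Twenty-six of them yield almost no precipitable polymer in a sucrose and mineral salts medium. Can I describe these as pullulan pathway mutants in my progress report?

Not yet, because some may simply be unable to grow in that medium. Auxotrophs can survive minimal selection, possibly fed by surrounding fungal cells and bacteria, and screening for low yield concentrates them. Purify each hit from a single cell, confirm that bacteria are absent, and wash the inoculum. Grow equal inocula separately on rich, antibiotic-free selection, and production media, including the parent. For strains thriving only on rich medium, add amino acids, vitamins or nucleobases, pooled and then singly. If a supplement restores both biomass and pullulan, report a nutritional defect.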